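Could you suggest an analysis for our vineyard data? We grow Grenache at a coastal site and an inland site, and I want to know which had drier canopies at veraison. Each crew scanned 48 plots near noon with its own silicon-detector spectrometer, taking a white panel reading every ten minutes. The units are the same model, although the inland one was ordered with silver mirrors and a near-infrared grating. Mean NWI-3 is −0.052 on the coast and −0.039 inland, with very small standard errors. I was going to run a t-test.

Before testing that gap, bring both spectrometers to the same vines. Each vineyard has its own optics, so a t-test would assess the site difference and any instrument difference together.

White referencing may leave an offset at 970 nm. A likely reason is that silicon responds weakly there, giving more weight to stray light and leftover dark signal, which the panel does not cancel. A 2% error in R970/R880 moves the index by about 0.01, most of your 0.013 gap, and small standard errors cannot expose it. Evidence on these offsets is limited, so you need to measure the size and direction of yours.

1. Write down each unit's mirrors, grating and processing settings.
2. Scan the same plots with both units at the same moment, matching height, field of view, panel and smoothing. Include well-watered and dry vines that cover the range at both vineyards. Everything else depends on these pairs.
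3. Calculate NWI-3 = (R970 − R880)/(R970 + R880). Taking the coastal unit as the reference, find d = coastal reading − inland reading for each pair, and plot d against the pair's mean.
4. If the plot is flat, add the mean d to every inland veraison value. If it slopes, fit coastal = a + b × inland by Deming regression, which allows for error in both units, and convert with that line.
5. Confirm that corrected differences center on zero in plots excluded from the fit, ideally scanned on another day.
6. Compare the vineyards, combining calibration uncertainty with sampling uncertainty. Interpret the gap only if it exceeds that combined uncertainty. More negative values mean more canopy water.

If the units cannot be brought together, report that site and instrument effects are inseparable. Comparisons within one unit and session remain usable, but deciding which vineyard is more stressed will require leaf water potential, supported by stomatal conductance.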